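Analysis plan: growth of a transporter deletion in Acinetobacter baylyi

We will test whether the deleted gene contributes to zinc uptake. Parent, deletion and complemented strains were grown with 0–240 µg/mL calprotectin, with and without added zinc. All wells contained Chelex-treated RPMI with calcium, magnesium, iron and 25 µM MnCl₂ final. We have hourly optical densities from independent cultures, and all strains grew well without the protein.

Compare the dose responses as usual. Inspect the curves, divide growth at 10–12 hours by that of the same strain and medium without calprotectin, and report IC50 values only from converged fits.

This comparison can hide a zinc-uptake defect when calprotectin also exhausts manganese and stalls both strains. Our highest dose binds only 240/24 = 10 µM of the 25 µM supplied, so no redesign is needed. The series without added zinc is the primary comparison. Because results vary among laboratories, check that zinc and complementation each reverse any defect.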